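A chain of yeast cells makes just one colony. Candida lacking the wall-cutting enzyme Cht3 stays joined in rich broth, so colony counts run low and a cytometer reports too much signal per cell. On nutrient-poor Winge agar the cells separate, for unknown reasons. What I take from this is that a count of particles equals a count of units only when the units come apart.

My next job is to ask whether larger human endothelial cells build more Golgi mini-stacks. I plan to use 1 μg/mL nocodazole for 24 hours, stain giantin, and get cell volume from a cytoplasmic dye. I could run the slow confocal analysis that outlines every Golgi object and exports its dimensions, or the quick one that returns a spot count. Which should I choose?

The quick analysis works like a colony count, scoring one for anything that holds together. Joined stacks would be my yeast chains, and I would underestimate stacks per unit volume. If pairing varied with cell size, it could bend the relationship itself. Unlike the yeast, though, I have no condition proven to separate them in endothelial cells, and can't assume that more drug or more time would.

So I'll take the outlines. About half the objects left by nocodazole can be dimers, which would make a spot count a third too low. Other labs' experience is uneven, so I'll check a subset by super-resolution microscopy. After deconvolving, I'll divide each long axis by my single-stack length, provisionally 0.6 μm, and round to at least one. I'll inspect bent objects, since partners often meet at an angle. Then I'll plot summed stacks against cell volume, reporting dimer fractions for small and large cells.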